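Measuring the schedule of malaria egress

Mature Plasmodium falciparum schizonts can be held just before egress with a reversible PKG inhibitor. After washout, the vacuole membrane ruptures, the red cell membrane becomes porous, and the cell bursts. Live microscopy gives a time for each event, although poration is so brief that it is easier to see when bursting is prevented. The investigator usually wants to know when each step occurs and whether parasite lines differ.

Measure kinetics and choose recording windows without E64. Although this cysteine protease inhibitor conveniently preserves porated cells, it can also make vacuole rupture and poration about twice as late and much more variable. It may conceal differences even between equally treated lines, because a mutation can act through the inhibited protease. No fixed correction factor repairs such data.

Hold all lines in 1 µM compound 2 for the same period of 4–6 hours. Wash into 37°C medium with fluorescent phalloidin, taking washout as time zero. Begin imaging at a fixed point within about 4.5 minutes, and let a 30-minute pilot determine the window. Where frames cannot resolve poration, give host rupture as its upper bound. Retain cells that burst before imaging as early events, and report the proportion that never bursts.

Reserve a separate E64 arm for asking whether poration occurs or whether a phenotype requires cysteine proteases. Because results are mixed across laboratories and masking has little direct support, compare times and between-line differences in both arms over independent experiments.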